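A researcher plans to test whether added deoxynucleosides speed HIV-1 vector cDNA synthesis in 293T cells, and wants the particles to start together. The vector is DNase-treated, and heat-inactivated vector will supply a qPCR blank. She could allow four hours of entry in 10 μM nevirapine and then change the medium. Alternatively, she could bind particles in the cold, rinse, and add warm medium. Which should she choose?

Contaminating plasmid, the customary objection to such measurements, is covered by the DNase and the blank. The choice turns on how quickly each hold lets go. An arrest synchronizes a population only if its members resume promptly, and a compound's reversibility on an enzyme does not establish that in a cell.

The drug looks more precise, because it gathers particles at the very step of interest. However, after four hours at 10 μM, synthesis in these cells remains inhibited when the medium is changed. She would be testing her supplement on a suppressed reaction, and might conclude that nucleotide supply doesn't matter when something else was limiting. What that something is remains unknown, as a model with particle decay still overstates the recovery.

She should choose cold binding, apply it identically with and without supplement, and compare hourly cDNA curves from the time of warming. Entry will add some spread, but the measured reaction will have no drug to recover from.

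If she later needs the drug method, she should predict a flat or slowly rising curve and test the release first. That means untreated, pulsed and continuously treated cultures with equal handling, assayed for early and late cDNA at washout, hourly and the next day, against one untreated reference. A lower dose, shorter pulse or thorough washing may help, but washout qualifies as the start only if the slope promptly approaches the untreated initial rise.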